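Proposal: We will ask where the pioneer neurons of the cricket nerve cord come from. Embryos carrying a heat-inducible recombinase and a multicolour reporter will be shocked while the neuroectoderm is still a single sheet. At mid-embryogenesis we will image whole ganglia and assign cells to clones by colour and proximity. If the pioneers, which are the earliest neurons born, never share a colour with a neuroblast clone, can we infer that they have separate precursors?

Review: This inference equates the time of the stimulus with the time at which the mark is made. Whenever a division can fall between the two, the eldest offspring branch off unmarked, and look unrelated to their own younger siblings. The omission is systematic, so seeing it repeatedly adds no assurance.

If your pioneers do come from neuroblasts, they are exactly those eldest offspring. Should recombination lag until a neuroblast has divided, they would keep the default colour, and you would propose a class of precursor that need not exist.

I don't know whether the cricket construct lags, but there is a close precedent. In the Drosophila nerve cord, heat-induced Flybow recombination appears to occur in delaminated neuroblasts, often after the first division, rather than in the neuroectoderm. Lineage coverage there needs cohorts at stages 5–8 and stage 11, and even early NB1-1 clones can consistently lack the first-born aCC and pCC neurons.

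Please compare your early cohort with one shocked during late delamination. Lineages recovered mainly in the latter would suggest that your switch also misses the neuroectoderm. Treat first-born cells as possibly missing in both. To decide the pioneers' origin, label single neuroectodermal cells with DiI, and see whether pioneers and neuroblast progeny fill together.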